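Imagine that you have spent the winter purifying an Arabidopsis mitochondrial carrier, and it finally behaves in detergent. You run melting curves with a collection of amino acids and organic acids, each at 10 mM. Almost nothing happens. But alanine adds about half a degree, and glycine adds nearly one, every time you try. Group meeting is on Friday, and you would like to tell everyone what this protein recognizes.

Most of you would run more replicates and then a titration. Suppose the error bars shrink and the shift grows. What have you learned about recognition? Very little, because nonspecific stabilization also repeats and can also grow with dose. Glycine and alanine can give unrelated carriers half a degree to a degree, even at 10 mM. Their resemblance won't rescue you, since they may share that effect. Nor will all those negatives, since the real substrate may never have been on your plate.

So change the protein. Get the oxoglutarate, phosphate and ADP/ATP carriers into the same buffer, detergent and lipid as yours. Melt all four with each hit at 10 and 50 mM, using independent preparations, and subtract each protein's own baseline. Does yours stand well clear of the others? Then test transport in liposomes. Do they rise together? Then screen more compounds. We know this behavior from only a handful of carriers, so measure its size in your detergent.

And on Friday, say that you have no convincing candidate yet.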